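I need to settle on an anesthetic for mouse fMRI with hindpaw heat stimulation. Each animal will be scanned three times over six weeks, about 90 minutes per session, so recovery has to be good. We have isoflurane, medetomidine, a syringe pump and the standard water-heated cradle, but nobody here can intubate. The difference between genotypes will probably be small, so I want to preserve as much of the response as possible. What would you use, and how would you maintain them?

I'd use medetomidine plus low-dose isoflurane, breathing spontaneously, which preserves responses well and is reversible. Pilot these starting doses with your vet, since medetomidine's analgesia can blunt heat responses.

1. Induce with 3% isoflurane, position at 1.5% in oxygen-enriched air, and apply eye ointment.
2. Give 0.1 mg/kg medetomidine subcutaneously, then infuse 0.2 mg/kg/h from ten minutes later. Halve both for dexmedetomidine.
3. Taper isoflurane to 0.5%, and start stimulating at a fixed time, around 30 minutes after the bolus.
4. Hold rectal at 36.5 to 37.5 °C, and log breathing and oxygen saturation, which may differ by genotype.
5. Measure belly skin over the cradle's pipes, since floor heating alone can make it painfully hot and might dampen paw responses. Above about 39 °C, warm the surrounding air toward 36 °C and lower the bath.
6. Reverse with 0.5 to 1 mg/kg subcutaneous atipamezole, give warm saline, and recover them warm.

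If they move, try 0.7% isoflurane. Isoflurane alone at 1.1 to 1.3% is the simpler fallback, usually with weaker responses.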